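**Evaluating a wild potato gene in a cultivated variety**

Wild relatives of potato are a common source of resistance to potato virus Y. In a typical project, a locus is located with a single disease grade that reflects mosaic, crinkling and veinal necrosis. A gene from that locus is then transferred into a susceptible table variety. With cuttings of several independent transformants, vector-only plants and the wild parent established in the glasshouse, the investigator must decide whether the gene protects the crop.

It is tempting to apply the old grade and accept only transformants that look like the wild parent. However, one gene may carry just part of that parent's defense. It can suppress one symptom and reduce virus by an order of magnitude while another symptom continues. The surviving symptom then sets the grade. The remedy is to assess symptoms individually, with the susceptible variety as the baseline.

Begin with the mapping records. Where progeny homozygous for the resistant allele exist and fared worse than the wild parent, anticipate incomplete protection. Intermediate heterozygotes hint at a dosage effect.

Inoculate about ten plants per transformant, and keep mock-treated cuttings of each for reference. With identities hidden, give every plant three scores, one each for mosaic, crinkling and necrosis: 1 if absent, 2 if faint, 3 if clear on at least two leaves, 4 if widespread and 5 if severe throughout. Keep these apart in all analyses, because totaling them or choosing the highest restores the original problem. Read the plants early, midway and late in the controls' disease, as differences may be temporary.

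For each symptom, compare transformants with vector-only plants by Mann–Whitney test and adjust for multiple comparisons. Measure viral RNA in young leaflets by RT-qPCR, and calculate fold reduction as control load divided by transformant load. Then see which scores fall with load. The evidence that symptoms separate in this way is narrow and comes from another host and virus, so let the potato data show which responds, if any.

Resistance is established when independent transformants repeatedly show less virus and relief of at least one symptom. Remaining symptoms indicate incomplete protection, whereas relief without less virus suggests tolerance. Fix the symptom of interest before the confirming run. Verify any Agrobacterium-based inoculation by a bacteria-free route, and examine splicing and protein accumulation before accepting a failure.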